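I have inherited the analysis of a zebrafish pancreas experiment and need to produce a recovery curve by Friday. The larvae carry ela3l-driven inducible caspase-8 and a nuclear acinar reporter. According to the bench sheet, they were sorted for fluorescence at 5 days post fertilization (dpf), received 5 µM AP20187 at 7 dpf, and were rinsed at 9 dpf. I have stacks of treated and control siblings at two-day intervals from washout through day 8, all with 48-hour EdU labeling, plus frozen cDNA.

My first question is whether the drug arrived while the acinar tissue was still in its rapid growth phase. That lasts until about 7 dpf, and treating during it leaves a small remnant that regrows early, probably from cells that had not yet expressed the transgene. Here, though, only the sorting happened at 5 dpf. Dosing began at 7 dpf, when proliferation has dropped, so I have no reason to request a new experiment.

I will do the standard analysis. I will segment the acinar signal, divide each treated volume by the mean for controls of that age, and plot the ratios against time since washout. I will quote the depth of ablation from days 2–4, when clearance has progressed, and back it with nuclear counts and ela3l and trypsin qPCR. I will also tabulate EdU-positive acinar nuclei, expecting hardly any through day 4.

The figure can go out as recovery after acinar ablation. I will leave the cell of origin open, since these fish have no permanent lineage label.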